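Microbiologists tend to assume that, once a chelator suppresses background growth, bacteria growing around a spot of transferrin must be using their transferrin receptor. Yet mutants without it can thrive there, probably on liberated iron taken up by another transporter. The chelator must be adjusted until a known receptor mutant fails.

A related error arises with annexin A2, a surface protein cut by two proteases in serum-fed cultures. Their products almost coincide on a gel, so stopping one enzyme changes little. In both examples, an unchanged result conceals a change in how it was produced.

Consider a worked case from sensory physiology.

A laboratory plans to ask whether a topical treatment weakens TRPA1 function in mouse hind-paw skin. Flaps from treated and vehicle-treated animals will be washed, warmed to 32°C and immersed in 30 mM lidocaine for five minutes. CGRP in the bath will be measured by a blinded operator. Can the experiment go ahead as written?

The design interferes with one route but measures the sum of all routes. Whatever the others deliver will be credited to the one supposedly still working. TRPA1 stands where the receptor or inhibited protease stood, and CGRP replaces growth or the fragment. An effective treatment might therefore be discarded.

In mouse sciatic nerve this danger is established. Loss of TRPA1 or TRPV1 removes over 90% of release at 10 mM lidocaine. At 30 mM, normal nerves release less, while channel-independent secretion, partly driven by stored calcium, abolishes the genotype difference. For skin it remains a suspicion, and access of the drug may differ.

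The laboratory should first expose separate wild-type and TRPA1-knockout flaps to 10 and 30 mM at pH 7.4. It should then test the treatment only at a concentration that gives clear wild-type release and essentially none from the knockouts.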